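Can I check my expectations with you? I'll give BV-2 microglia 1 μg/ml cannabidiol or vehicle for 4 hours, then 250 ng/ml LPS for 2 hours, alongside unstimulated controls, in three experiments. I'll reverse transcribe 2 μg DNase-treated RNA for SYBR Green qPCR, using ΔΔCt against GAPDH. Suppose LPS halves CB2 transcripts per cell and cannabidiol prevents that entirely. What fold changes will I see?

I'll follow the CB2 message from the cell to the ratio. LPS leaves half as many copies per cell, and extraction should recover CB2 and GAPDH messages in the same proportions across treatments. Losing some cells, or taking a fixed 2 μg of RNA, changes both together and cancels on normalisation. Reverse transcription may copy the two with different efficiencies, but that difference also cancels against the control.

Genomic DNA could add a constant signal and make the fall look shallower, particularly because CB2 is modestly expressed and its coding sequence lies in one exon. If DNA contributed a fifth of the control signal, 0.5 would read as 0.6. After DNase treatment I expect much less than that, which a no-RT well would confirm.

The remaining step is division by GAPDH. LPS pushes microglia towards glycolysis, so GAPDH message could rise and exaggerate the fall, and cannabidiol could conceivably shift it too. However, GAPDH would have to halve to hide the LPS effect, or change about twofold with cannabidiol to erase the apparent rescue. It is an abundant, fairly long-lived transcript, and two hours of LPS gives that pool little time to move. Six hours of roughly 3 μM cannabidiol is also unlikely to cause so large a change. A drift of roughly 10 to 20% upwards would turn 0.5 into about 0.42 to 0.45, leaving the interpretation intact. Similar raw GAPDH Cts at equal RNA input would support this.

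Relative to unstimulated vehicle, I expect about 0.5 for LPS alone, a ΔΔCt of +1, and about 1.0 for cannabidiol plus LPS, a ΔΔCt near zero. Cannabidiol plus LPS will thus be about twofold above LPS alone. Cannabidiol alone should read about 1.0, provided it has no effect on basal CB2 expression.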